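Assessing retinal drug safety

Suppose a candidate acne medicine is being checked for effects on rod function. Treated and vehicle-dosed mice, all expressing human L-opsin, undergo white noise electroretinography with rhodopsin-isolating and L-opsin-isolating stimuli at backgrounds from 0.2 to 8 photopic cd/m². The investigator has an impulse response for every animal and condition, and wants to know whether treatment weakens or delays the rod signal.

Most investigators would first measure each trough and the following peak. At about 2.5 to 10 cd/m², however, the rhodopsin response can resemble an upside-down cone response of nearly full size, so its trough gives false rod values. Classify polarity first, using signed correlation against the dimmest rod trace and the negated L-opsin trace at matching luminance. Compare treatments on amplitude and latency curves containing only rod-shaped responses, and report inverted levels separately, unflipped. Findings vary between laboratories, so check for the reversal in both treatment groups.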